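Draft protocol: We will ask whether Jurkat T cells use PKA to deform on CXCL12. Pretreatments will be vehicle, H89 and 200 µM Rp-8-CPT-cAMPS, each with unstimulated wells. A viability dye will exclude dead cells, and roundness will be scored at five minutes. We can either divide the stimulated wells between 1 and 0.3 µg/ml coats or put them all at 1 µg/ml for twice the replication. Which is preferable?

Comments: The obvious fear is that dead cells will pass for inhibited ones, but the dye deals with that. Less obvious is that one inhibitor works by competition, against an opponent whose abundance the stimulus may control. Strong stimulation can then erase the drug's effect, and replication cannot restore it.

The opponent of Rp-8-CPT-cAMPS is cAMP. In CEM cells, another T cell line, CXCL12 rapidly elevates it, in part through calcium, even though the receptor engages Gi. Probably as a result, the antagonist fails there on the heavier coat but works on the lighter. Jurkat cells may behave likewise, and a single high dose would then make H89's effect look falsely off-target. Take the divided design, which tests this.

1. Confirm that vehicle-treated Jurkat cells deform clearly at 0.3 µg/ml, adjusting the coat if necessary.
2. Use 200 µM antagonist for 30 minutes at both doses.
3. Subtract each treatment's own resting roundness.
4. If inhibition appears only on the lighter coat, report both results and seek confirmation with the PKA-anchoring disruptor Ht31 (cell-permeant, 20 µM, one hour), alongside its inactive control.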